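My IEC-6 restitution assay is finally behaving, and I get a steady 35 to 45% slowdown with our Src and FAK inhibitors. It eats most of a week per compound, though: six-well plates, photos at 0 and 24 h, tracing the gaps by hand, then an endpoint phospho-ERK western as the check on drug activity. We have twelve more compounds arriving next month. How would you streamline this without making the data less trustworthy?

I'd move to 24-well plates, automate the tracing and replace the endpoint phospho-ERK blot with an early, direct target check. ERK has many inputs and can rebound by 24 hours, so it is a weak test of Src or FAK inhibition. Blotting it earlier may not help: in some cells, a working FAK inhibitor raises phospho-ERK within an hour and keeps it up overnight. In others it falls or stays flat, so if you still want ERK data, check the direction in your IEC-6 cells at 1 and 24 hours.

1. Automate the analysis first. Run old images through Fiji's Wound Healing Size Tool, compare with your tracings, then lock the settings and keep inspecting the outlines.
2. Validate the smaller format before the compounds arrive, confirming that your current inhibitors still give 35 to 45%.
3. Screen all twelve together at three doses in duplicate. That fills four plates, leaving six wells on each for matched DMSO and a reference inhibitor. Repeat on three separate days, shuffling positions.
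4. Photograph the same marked fields at 0, 8 and 24 hours, since the earlier interval is less affected by proliferation. Finish with Hoechst and propidium iodide to flag toxicity.
5. Lyse parallel wells at one to two hours and freeze them. Blot FAK pY397 or Src pY416, with totals, for hits and any negatives you need to interpret. Some Src inhibitors paradoxically raise pY416, so paxillin pY118 is a useful backup.

If smaller scratches prove too variable, use silicone inserts, though they cause less injury. A 96-well format is worthwhile if you can borrow a pin wounding tool and an automated imager.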